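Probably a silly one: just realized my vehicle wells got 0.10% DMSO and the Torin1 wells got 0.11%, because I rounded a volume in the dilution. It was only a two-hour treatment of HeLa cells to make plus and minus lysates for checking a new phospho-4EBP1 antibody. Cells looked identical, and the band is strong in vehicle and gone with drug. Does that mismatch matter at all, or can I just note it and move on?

Note it and move on. An extra 0.01 percentage point of DMSO for two hours is negligible for HeLa cells and couldn't plausibly erase phospho-4EBP1. A strong band that disappears with Torin1 is just what you want, so there's no need to repeat it.

If you haven't already, run total 4EBP1 on the same lysates to confirm that the protein is still there and the antibody is reporting phosphorylation. Expect it at roughly 15 to 20 kDa, shifted toward the faster-migrating bands with Torin1.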